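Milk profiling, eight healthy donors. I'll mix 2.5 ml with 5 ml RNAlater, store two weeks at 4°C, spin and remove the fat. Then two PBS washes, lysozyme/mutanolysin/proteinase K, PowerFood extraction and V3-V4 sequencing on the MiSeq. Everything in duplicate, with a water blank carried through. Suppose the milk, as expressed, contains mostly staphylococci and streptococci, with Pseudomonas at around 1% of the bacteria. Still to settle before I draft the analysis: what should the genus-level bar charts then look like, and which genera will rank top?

My first thought is that stored milk differs from fresh milk by two weeks in the fridge, where Pseudomonas can thrive. Duplicates would share that bias, and a water blank wouldn't reveal it. About six or seven selective doublings could take it from 1% to half the community. But two-thirds RNAlater is still very concentrated salt, which should stop that growth and suppress nucleases, so I don't expect a bloom or major DNA loss.

I also wonder whether recovery losses cancel across genera. The dense mixture can hinder pelleting, and some cells will leave with the fat, losses that the blank cannot measure. Lower yield would also make reagent contaminants more visible. Still, overturning the ranking would take a bias of tens of times against both dominant genera, and the enzymes plus bead beating should open them well. Modest shifts seem likelier, though I would dilute with PBS before spinning if pellets are poor.

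I expect bars dominated by Staphylococcus and Streptococcus, with their order varying by donor and duplicates looking similar. Pseudomonas should remain a thin band, roughly around 1% or a few percent, among other minor genera. I would draft the analysis on that basis.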